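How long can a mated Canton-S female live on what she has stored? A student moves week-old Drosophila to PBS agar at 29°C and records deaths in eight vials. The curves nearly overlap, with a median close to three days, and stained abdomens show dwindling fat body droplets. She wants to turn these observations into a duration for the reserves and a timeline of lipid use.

A fly with usable energy E, spent at average rate r, could last E/r days. She reaches that time only if nothing else kills her first, so observed survival satisfies T ≤ E/r.

PBS withholds calories, but it also lacks trace metals and supplies mostly sodium chloride. Flies on it can die days early. Every vial shares that handicap and every fasting fly burns fat, so neither overlapping curves nor dwindling droplets establish equality.

It follows that the medium should remove fuel while preserving the rest of the chemical environment. The mineral base of the holidic diet approximates this. These quantities are recalled, so check them against the published formula.

1. Autoclave 20 g agar in about 850 mL purified water.
2. At about 60°C, stir in 100 mL sterile buffer holding 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃.
3. Using individual stocks, supply 250 mg CaCl₂·6H₂O, 250 mg MgSO₄, 25 mg FeSO₄·7H₂O, 25 mg ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O.
4. Bring to one litre and pour, adding no other nutrients.
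5. House 15 females per vial at 29°C and 65% humidity. Change vials on alternate days and record deaths morning and evening. Ten days is roughly the upper range, so expect a shorter median.
6. In parallel, test PBS, water agar and pH-matched mineral agar without acetic acid, which contributes about 10 kcal/L. If calorie-free media give different times, the shorter cannot reflect reserves alone.
7. Reserve dissection vials through at least day seven, guided by a pilot curve. Oenocytes gain lipid for about three days and later lose it, while small droplets emerge in adjacent fat body after about day five.
8. Quantify triglyceride and glycogen near death to test for exhaustion.

The evidence base is narrow, and the benefit could come from minerals, pH or reduced salt. State the duration for this medium, strain, sex and temperature only.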